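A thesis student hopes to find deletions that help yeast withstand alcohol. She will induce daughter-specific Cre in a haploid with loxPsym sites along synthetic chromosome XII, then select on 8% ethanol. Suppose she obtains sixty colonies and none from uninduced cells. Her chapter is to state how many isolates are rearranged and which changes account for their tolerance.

**1. What must she do before counting?** She must genotype the survivors, using PCR across loxPsym sites and sequencing to resolve negatives. This strain and selection yield many colonies without detectable rearrangement, even with a colony-free control.

**2. How can she enrich the next batch?** She should select simultaneously for ethanol tolerance and an inherited reporter of Cre activity, such as inversion-activated LEU2, and still genotype her picks.

**3. When can she credit a deletion?** Its presence alone is insufficient. She should map tolerance by backcrossing, recreate the deletion in the parent, and test that strain on ethanol.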